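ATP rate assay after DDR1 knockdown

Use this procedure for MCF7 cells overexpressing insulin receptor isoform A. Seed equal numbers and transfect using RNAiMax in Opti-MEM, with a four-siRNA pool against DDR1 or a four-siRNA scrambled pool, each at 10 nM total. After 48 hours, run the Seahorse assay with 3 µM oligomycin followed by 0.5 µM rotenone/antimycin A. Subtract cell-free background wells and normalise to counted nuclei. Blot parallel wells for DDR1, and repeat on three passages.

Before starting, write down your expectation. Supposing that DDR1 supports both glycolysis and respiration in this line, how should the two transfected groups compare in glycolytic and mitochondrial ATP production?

The straightforward expectation is that both rates will be lower after DDR1 knockdown. Less glycolysis means less glycolytic proton efflux, and less ATP-linked respiration means a smaller drop in oxygen consumption on adding oligomycin. Because rates are normalised to nuclei, these differences reflect output per cell.

Could silencing of unintended transcripts overturn this? It would have to raise ATP production enough to cancel the loss of DDR1. Each siRNA is present at only about 2.5 nM, and the four share their intended target while having largely different accidental ones, so pooling dilutes those effects while maintaining knockdown. The scrambled pool matches the lipid exposure and RNA load. A rescue with siRNA-resistant DDR1 would strengthen a later claim about mechanism, but there is little reason to expect a strong opposing effect here.

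The expectation holds. With knockdown confirmed on the blot, DDR1-silenced cells should show lower glycolytic, lower mitochondrial and therefore lower total ATP production than the scrambled controls.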